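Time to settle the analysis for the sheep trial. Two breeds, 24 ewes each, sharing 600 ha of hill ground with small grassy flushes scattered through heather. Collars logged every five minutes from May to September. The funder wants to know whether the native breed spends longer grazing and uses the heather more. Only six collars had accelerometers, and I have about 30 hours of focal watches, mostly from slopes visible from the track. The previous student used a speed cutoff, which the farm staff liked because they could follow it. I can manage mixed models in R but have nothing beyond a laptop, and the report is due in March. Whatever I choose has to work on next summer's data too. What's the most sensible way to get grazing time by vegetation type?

I'd keep the speed cutoff, but calibrate it against your focal watches. Use two thresholds, since grazing usually falls between resting and walking. At five-minute fixes, GPS error can make rest resemble grazing, and a hidden Markov model faces the same difficulty.

Match watches to fix intervals, choose thresholds, and test them by leaving out one ewe at a time. Check errors by breed and vegetation, since slower grazing on flushes could create a false breed difference. Your watches favour visible slopes, so also calibrate a simple accelerometer activity score and use those six ewes to check the hidden ground. If errors differ enough to change your conclusion, try a three-state model in momentuHMM, which runs on a laptop. A single grazing state may still count looser grazing through heather as walking, so compare a version with both tight and broad grazing states. Keep either only if it validates better than the cutoff.

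Overlay grazing fixes on a vegetation map fine enough to show the flushes, then repeat with their edges expanded and shrunk by about 10 m to test sensitivity to position error.

Calculate daily grazing hours and the proportion on heather per ewe, allowing for missed fixes. Fit breed and month as fixed effects, with ewe and date random, using a beta-binomial in glmmTMB for heather fixes out of grazing fixes. Report heather use alongside its availability.

Next summer, keep the thresholds and fix schedule unchanged, and add a few watches away from the track.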